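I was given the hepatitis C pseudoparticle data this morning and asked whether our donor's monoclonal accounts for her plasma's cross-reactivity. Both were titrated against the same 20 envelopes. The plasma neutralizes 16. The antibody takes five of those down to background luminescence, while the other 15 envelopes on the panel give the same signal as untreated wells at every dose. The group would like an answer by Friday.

Could five out of 16 be an undercount? It could if the missed viruses showed real inhibition that flattened below 50%. Then I would score absolute IC20, check that threshold with control antibodies, and compare it with plasma ID50. But these misses show no inhibition, and the hits go to completion, so a lower cutoff has nothing to recover.

I'll keep IC50, tabulate the overlap, and run Spearman's correlation against ID50 with resistant viruses tied last. This antibody alone leaves most of her breadth unexplained.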